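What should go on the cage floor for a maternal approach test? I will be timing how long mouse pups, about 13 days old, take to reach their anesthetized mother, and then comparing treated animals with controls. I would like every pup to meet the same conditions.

The usual choice is entirely clean bedding, but most pups may freeze on it even with their mother present. Latencies then pile up at the cutoff and can hide a treatment effect.

For a standard cage, mix 30 cc of soiled bedding from the litter's own cage with 100 cc of clean corncob, and spread it evenly so that the whole floor smells familiar. Clean and dry the cage and renew the mixture for every pup. Evidence for this ratio is limited, so first confirm that most untreated pups reach their mother.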